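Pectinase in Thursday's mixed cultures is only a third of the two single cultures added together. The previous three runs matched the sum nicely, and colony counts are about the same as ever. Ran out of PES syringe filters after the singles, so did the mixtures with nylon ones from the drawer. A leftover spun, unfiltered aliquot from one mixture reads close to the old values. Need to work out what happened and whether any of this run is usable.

The nylon filters are my best bet. Nylon binds protein much more than PES, only the mixtures went through it, and the unfiltered aliquot reads about normal. Unchanged counts also argue against a biological cause. That's only one aliquot, though, so I'll confirm it.

1. I'll split one spun supernatant into unfiltered, nylon-filtered and, once I can borrow or restock some, PES-filtered portions, using Thursday's volume. A drop with nylon alone pins it on the filters.
2. I'll also pass buffer through nylon and add it to active enzyme, alongside a plain buffer control. Inhibition would mean something is leaching out, while no effect points to binding.
3. If nylon does no harm, I'll reassay Thursday's singles and mixtures side by side with fresh substrate and standards to catch a dilution or assay error.

The singles and colony counts are usable. The unfiltered aliquot is supporting evidence, flagged as processed differently. The nylon-filtered values are out, and I can't rescue them with a correction factor because the loss depends on volume and protein concentration.

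Any other unfiltered leftovers kept cold are worth putting through PES and assaying now. Otherwise I'll repeat the mixtures with singles alongside. Next time PES runs out, I'll use low-binding PVDF after a recovery check, or just spin every sample and assay promptly.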